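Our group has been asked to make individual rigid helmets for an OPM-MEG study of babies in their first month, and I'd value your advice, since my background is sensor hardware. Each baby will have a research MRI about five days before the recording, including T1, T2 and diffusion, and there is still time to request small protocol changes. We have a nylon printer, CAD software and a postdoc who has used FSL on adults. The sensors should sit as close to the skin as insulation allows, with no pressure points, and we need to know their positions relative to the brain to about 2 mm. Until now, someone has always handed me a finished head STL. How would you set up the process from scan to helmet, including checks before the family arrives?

I'd build each helmet from the MRI scalp surface using one parametric CAD design, keeping scanner coordinates throughout so every sensor slot is located relative to the brain.

1. Request 3D T1 and T2 at 1 mm or finer, covering scalp, ears and nose, with distortion correction and padding that doesn't indent the skin. Measure head circumference.
2. Have your postdoc rigidly align the scans with FLIRT, correct bias, threshold the T1 with Otsu's method and fill holes. If they compare this with FSL Betsurf, start with T1 alone, since adding T2 can worsen local scalp errors in newborns enough to use up your clearance. Performance may vary with your scans, so check the whole outline against the images. Adult BET settings are also unreliable in newborns. Inspect and mesh in 3D Slicer, watching for RAS/LPS flips on export.
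3. Offset by the insulation thickness plus about 2 mm. Five days adds roughly 0.7 mm of radius, and birth moulding can change shape further in the first week.
4. Print a split, quick-release shell with ear relief, sensor depth stops and a left marker. Aim for day two, leaving time to reprint.
5. Check fit on a printed head enlarged for growth, measure slot positions, screen for magnetic parts, and run all sensors for a full session, aiming for skin-side temperatures no higher than about 37 °C.

Support the helmet in a cradle so the baby bears no weight. Seating will probably dominate your 2 mm budget, so optically scan the face and helmet markers before and after recording, and register these to the MRI. Rehearse everything once before recruiting.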